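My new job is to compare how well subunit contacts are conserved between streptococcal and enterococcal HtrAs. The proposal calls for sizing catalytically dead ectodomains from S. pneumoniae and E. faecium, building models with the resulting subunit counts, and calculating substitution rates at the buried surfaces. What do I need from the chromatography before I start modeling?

Every surface I call buried depends on the subunit count, so I need that count to describe the natural sequence. Dead enzymes alone won't assure me of that. Pneumococcal S234A comes off a column as hexamer plus monomer without any substrate being supplied, while the wild type comes off as monomer. I could spend weeks analyzing contacts that the resting ectodomain doesn't make. Defaulting to a trimer template would be no safer.

I'll request both wild types, since both can be purified. The E. faecium one also runs as a monomer, but what inactivation does to it remains to be seen.

After checking for intact chains and wild-type activity, I'll put each pair through the same calibrated column, holding buffer constant and matching loads across our working range. I'll reinject the peaks and get light-scattering masses for any I can't assign.

None of this tells me what the membrane-anchored proteins do in cells, so my claims will cover soluble constructs only. I'll take the counts from the wild types, and wherever that count is one, I'll model a monomer and assign no resting interface.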